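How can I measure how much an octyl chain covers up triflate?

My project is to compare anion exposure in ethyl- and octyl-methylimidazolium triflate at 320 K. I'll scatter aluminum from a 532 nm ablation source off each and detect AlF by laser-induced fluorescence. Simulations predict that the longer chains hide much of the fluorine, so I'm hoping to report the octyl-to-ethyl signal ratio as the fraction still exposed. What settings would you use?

That ratio won't give you the fraction exposed. Triflate's AlF yield doesn't fall from ethyl to octyl, and it follows neither simulated surface exposure nor bulk fluorine density. You could wrongly conclude that the chains cover nothing.

You will also be short of signal, with 10–15 times less than bistriflimide gives. Competing reactions or destruction of AlF before it escapes are the likely reasons, although neither has been demonstrated. The ethyl salt is weak whichever source it comes from, so a new bottle is unlikely to help.

If you want the yields themselves, use about 42 J/cm², which makes triflate measurable but may make the probe less surface sensitive. Alternate each triflate with the bistriflimide of the same cation, integrate the AlF signals, and set your averaging from those ratios. Do this before booking a full series, because an estimate from exposure will be far too optimistic.

Even that measured response won't turn yield into coverage. Report your numbers as relative AlF yields, and take the coverage question to an independent surface technique such as low-energy ion scattering.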